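A protein cut partway through its first domain can be dead, yet regain some activity when the entire domain is removed. The stump possibly misfolds or obstructs the remainder. More generally, a region can conceal an ability of its neighbours, so less protein need not mean less function.

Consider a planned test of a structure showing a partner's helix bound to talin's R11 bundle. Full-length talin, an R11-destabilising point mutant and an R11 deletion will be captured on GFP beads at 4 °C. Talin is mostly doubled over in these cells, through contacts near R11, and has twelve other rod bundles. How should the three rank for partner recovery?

The obvious ranking supposes that the untouched parts behave identically in every construct, which fails whenever the altered part was suppressing them. Here intact R11 corresponds to the stump, and other bundles to the obstructed remainder. Expecting a loss, we might reject a correct structure.

Favour a gain in both mutants, possibly largest in the deletion, with no predictable fold change. Wild-type can be a low, masked baseline, probably because closure hides sites that together outweigh R11. Compare at least three experiments, normalised to captured bait, and test short fragments containing R11 or other candidate bundles. If the deletion gains binding and separate fragments bind, infer additional sites and keep the structure.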